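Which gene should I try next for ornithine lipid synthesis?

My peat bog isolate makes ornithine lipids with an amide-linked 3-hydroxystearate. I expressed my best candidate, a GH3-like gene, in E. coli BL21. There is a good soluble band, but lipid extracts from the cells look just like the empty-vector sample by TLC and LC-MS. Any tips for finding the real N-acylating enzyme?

You may already have it, since these enzymes can be active yet silent in intact E. coli. Break the cells and supplement the crude extract with ornithine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed free fatty acid at pH 8. Allow an hour at 30°C, then repeat your lipid analysis.

Don't offer only 3-hydroxystearate. Run stearate and palmitate separately too, because unhydroxylated acids can give much stronger signals, though homologues may differ. Look for acyl-ornithine that the vector control lacks and that dwindles when you omit ATP, magnesium or fatty acid.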